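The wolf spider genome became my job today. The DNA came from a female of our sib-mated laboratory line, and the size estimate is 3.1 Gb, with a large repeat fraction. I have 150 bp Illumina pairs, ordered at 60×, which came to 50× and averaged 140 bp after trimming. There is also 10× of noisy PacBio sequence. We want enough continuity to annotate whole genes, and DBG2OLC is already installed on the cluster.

My instinct is to give it every contig, but it uses them to decide which long reads overlap. A repeat collapsed into one contig would make distant reads look like neighbours. Choosing the contigs therefore comes before any parameter tuning.

I will build unscaffolded contigs in SparseAssembler, tabulate length and depth, and plot one against the other. The long contigs should mark out the single-copy band. Expected k-mer depth is C × (L − k + 1)/L, with trimmed coverage C and read length L. At an assembly k of 57, that gives 50 × 84/140 = 30. Centring on the 60× we ordered would be badly wrong.

If the plot agrees, I will start by keeping depths of 15 to 45, which is half to 1.5 times the centre, and lengths above 300 bp. That drops probable repeats, probable errors and scraps with few useful k-mers. I may lose the great majority of contigs and around 40% of the bases. Those bases can still arrive in the PacBio reads, and cleaner overlaps can improve both length and continuity. With a male or an outbred spider, I would test a lower floor.

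Next I will run long reads of 1 kb or more with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Chimera removal stays on despite the low coverage.

This approach rests on little evidence, so I need a matching run with all contigs. Then I can vary cutoffs and parameters, watching N50 and total length together and setting `LD 0` whenever the contigs change.

Consensus gets the same contigs as the chosen run, followed by Illumina polishing. Bigger numbers could hide misjoins or duplication, so I want good BUSCO recovery, high proper pairing, and unimodal depth and insert sizes. I should warn everyone that missing repeats may leave us well below 3.1 Gb.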